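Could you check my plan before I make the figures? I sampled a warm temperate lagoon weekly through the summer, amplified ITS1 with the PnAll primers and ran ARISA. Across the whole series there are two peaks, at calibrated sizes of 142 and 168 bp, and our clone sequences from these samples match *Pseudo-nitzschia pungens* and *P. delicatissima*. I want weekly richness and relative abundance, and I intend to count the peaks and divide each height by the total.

Go ahead as planned. Counting every peak goes wrong in polar and subpolar water, where these primers also amplify *Fragilariopsis oceanica* at 190 bp and unidentified peaks may belong to other cold-water genera. Such peaks must be kept out of both richness and the denominator. Your lagoon is warm, and both of its peaks are already identified as *Pseudo-nitzschia*, so there is nothing to remove. Count the peaks present each week, divide each height by their sum, and label the proportions as shares of amplified ITS1 copies.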